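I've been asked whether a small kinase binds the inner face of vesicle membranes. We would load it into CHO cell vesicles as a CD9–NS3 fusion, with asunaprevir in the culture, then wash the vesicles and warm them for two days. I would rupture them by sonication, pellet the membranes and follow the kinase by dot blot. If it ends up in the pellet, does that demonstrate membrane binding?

This interpretation rests on a link, preserved during production, breaking later in the purified sample. A paused reaction may stay paused once outside the cell, and then the engineered attachment passes for a natural one.

CD63–NS3–Cre made under asunaprevir in 293 cells remains tethered despite up to 72 hours of warming. With no established cause, that is only grounds for suspicion about my anchor and cells. Still, uncut kinase would pellet through CD9, and a dot blot would let me call that binding.

I'll produce vesicles without the inhibitor, which in the CD63 system appears to leave enough time for loading before release. I'll harvest at 48 hours, isolate cold, and run a western beside inhibited vesicles warmed for 0, 24 and 72 hours. That should show which preparation contains released kinase. Only the band at the free mass will count in my pelleting test.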